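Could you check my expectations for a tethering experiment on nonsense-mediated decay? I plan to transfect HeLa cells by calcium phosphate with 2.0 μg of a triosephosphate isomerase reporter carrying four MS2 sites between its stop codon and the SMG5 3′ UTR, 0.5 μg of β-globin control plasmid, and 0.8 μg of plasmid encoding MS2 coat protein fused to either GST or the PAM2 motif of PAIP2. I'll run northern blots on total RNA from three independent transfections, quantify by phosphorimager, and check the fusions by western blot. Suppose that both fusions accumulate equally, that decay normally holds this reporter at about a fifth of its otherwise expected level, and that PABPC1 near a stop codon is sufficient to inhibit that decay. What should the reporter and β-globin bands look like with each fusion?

The important detail is that you are using only the PAM2 motif. It binds the MLLE domain of PABPC1, so it should recruit PABPC1 just downstream of the stop codon. Could the overexpressed fusion also raise the reporter without being tethered? It would need to inhibit decay throughout the cell, most plausibly by repressing translation. However, PAIP2 does that mainly through PAM1, which displaces PABPC1 from poly(A) and is absent from your construct. Free PAM2 might compete with eRF3 for PABPC1, but that would, if anything, favour decay. Equal expression of the GST fusion covers effects of the coat protein itself, so an untethered rescue is unlikely.

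With MS2-GST, expect a faint reporter band at about 20% of its undegraded level. With MS2-PAM2, expect a clearly stronger band of the same size, up to roughly fivefold higher after normalising to β-globin, and less if protection is partial. The β-globin bands should be similar with both fusions, apart from ordinary variation in transfection and loading.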